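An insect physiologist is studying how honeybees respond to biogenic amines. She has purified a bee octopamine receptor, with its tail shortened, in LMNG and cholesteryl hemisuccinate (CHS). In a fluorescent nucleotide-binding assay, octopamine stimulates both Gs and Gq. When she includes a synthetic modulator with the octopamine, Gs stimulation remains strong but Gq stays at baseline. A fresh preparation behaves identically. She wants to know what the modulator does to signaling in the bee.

Question 1. Has she shown that the modulator steers the receptor away from Gq?

No. A receptor in micelles can fail to activate one partner with one ligand combination even though it would do so in a bilayer. CHS does not guarantee protection, and strong Gs activity shows only that Gs coupling survives. The fresh preparation was in the same detergent, so it would reproduce the same distortion.

Question 2. What should she do next?

The essential experiment is to run the whole comparison again in lipid.

First, she should hold aliquots at several temperatures for 30 minutes, find where half of radioligand binding remains, and work well below that point.

Next, she should titrate the ligands to saturation and test each G protein with buffer, octopamine, modulator and the mixture. Reasonable starting conditions are 20 nM receptor, 100 nM heterotrimer and 100 nM BODIPY-FL GTPγS for 10 minutes at 15 °C.

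She should then run that panel on the same batch in bicelles, trying 12% DMPC:CHAPSO at 2.8:1. Using Dunnett's test, she should compare bicelle responses with ligand-free bicelle wells, and detergent responses with ligand-free detergent wells.

Finally, she should measure IP1 for Gq and cAMP for Gs in cells, including the mixture. Both the shortened and full-length receptors belong in this experiment, because removing a tail can affect pathways unequally.

Question 3. What may she conclude from each outcome?

If Gq activation returns in lipid, its loss depends on the environment. If it stays absent in lipid and cells, ligand-directed selectivity is supported, although coupling in bee tissue remains untested. Until then, she should describe the loss as an observation in LMNG/CHS that may reflect the missing bilayer and needs a lipid test. Evidence for this detergent effect is narrow and its mechanism is unproven, so only her own comparison can show whether it affects this receptor.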